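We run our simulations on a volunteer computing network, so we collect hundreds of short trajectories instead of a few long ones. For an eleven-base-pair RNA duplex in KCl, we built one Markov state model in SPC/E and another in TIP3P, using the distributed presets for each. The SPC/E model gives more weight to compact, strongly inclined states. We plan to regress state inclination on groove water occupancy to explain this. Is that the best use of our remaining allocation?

Spend the allocation on two new ensembles, one in SPC/E with the TIP3P preset's ions and one with the opposite pairing. Presets normally bundle their own ion parameters, so confirm that yours differ. If they do, every trajectory so far changed two things together, and no regression can untangle them. The potassium commonly supplied for SPC/E accumulates more at phosphates and in the major groove, even when the KCl concentration is identical.

Keep the boxes and ion numbers alike, and let the ions equilibrate before collecting data. For each of the four models, compute population-weighted inclination, omitting two pairs per end, and the weighted number of K⁺ within about 3.5 Å of any RNA atom. Bootstrap whole trajectories for uncertainties.

Take the inclination shift on going from TIP3P ions to SPC/E ions in each water, and average the two. That is the ions' contribution, and what remains of your original difference is water's. Unequal shifts beyond noise indicate an interaction. I expect contacts and inclination mostly to follow the ions, but this has had little testing, so let your controls decide.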